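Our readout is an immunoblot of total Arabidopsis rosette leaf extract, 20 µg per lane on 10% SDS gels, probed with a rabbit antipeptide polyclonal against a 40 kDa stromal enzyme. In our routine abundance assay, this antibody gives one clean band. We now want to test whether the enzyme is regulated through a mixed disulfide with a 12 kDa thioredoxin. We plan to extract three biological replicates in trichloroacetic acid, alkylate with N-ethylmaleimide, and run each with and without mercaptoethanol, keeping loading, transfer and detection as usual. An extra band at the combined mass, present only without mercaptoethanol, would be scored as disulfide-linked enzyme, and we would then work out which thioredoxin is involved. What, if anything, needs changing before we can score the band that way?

Your trapping chemistry is sensible. Acid stops thiol exchange, and N-ethylmaleimide in denaturant blocks the free cysteines that could form disulfides afterwards. Alkylation might weaken an epitope containing cysteine, but the 40 kDa band will reveal that, and the paired lanes test whether a linkage is reducible.

What your routine assay hasn't tested is detection at the new position. The adduct should run near 40 + 12 = 52 kDa, almost on top of the Rubisco large subunit at roughly 53 kDa. A 20 µg leaf sample contains several micrograms of that subunit, whereas the adduct would probably be a small fraction of an already much scarcer enzyme. So much protein can displace neighbouring bands, compete for membrane binding and attract nonspecific signal. A clean band at 40 kDa says little about those effects.

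Would the mercaptoethanol comparison rescue the scoring? Not reliably, because Rubisco's own migration and aggregation can change with reduction, so the interference may differ between lanes. A real adduct could be hidden or assigned the wrong mass, and a distorted edge could resemble an extra band. Replicates would reproduce the problem, while loading less would sacrifice a signal that may already be faint.

I would therefore remove Rubisco before scoring. Keep the acid extraction and alkylation, then dilute the denaturant and immunoprecipitate the enzyme with your antibody covalently coupled to beads, checking recovery by the 40 kDa band. Elute without reductant, split the eluate, and run it with and without mercaptoethanol. Because any shed IgG heavy chain also runs near 50 kDa, carry an antibody-bead sample without extract through both conditions. Score a band that is absent from this blank and disappears on reduction as disulfide-linked enzyme, then use the enriched material to establish whether its partner is a thioredoxin.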